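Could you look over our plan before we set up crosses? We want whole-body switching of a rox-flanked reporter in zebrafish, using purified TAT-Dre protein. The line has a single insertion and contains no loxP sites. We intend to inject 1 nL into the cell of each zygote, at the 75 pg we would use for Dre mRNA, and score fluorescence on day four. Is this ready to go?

People often ask about cross-reaction with loxP, but your fish have no such sites, so that needn't delay you.

I would hold off because you have kept the mass while changing from instructions for an enzyme to the enzyme itself. Instructions get used many times over. Once that multiplication is gone, the same number of picograms may provide far less activity, and whatever decays is not replaced.

Your 75 pg of Dre is in that position. The related reagent TAT-Cre does nothing detectable in zebrafish zygotes at 100 pg, probably for want of such replenishment. I can't promise that Dre behaves alike, but I suspect you would see little or no switching and wrongly decide that it is useless as a protein.

Take your starting point from TAT-Cre, which needs about 1 ng to leave roughly two thirds of carriers healthy and completely switched. Underdosing is the main hazard there: 0.5 ng gives mostly mosaics, whereas harm is obvious only at 10 ng.

Confirm your preparation's mass concentration, dilute it on ice to 0.5, 1, 2 and 5 µg/µL, and inject 1 nL of each into groups from one clutch. Keep uninjected and mock-injected siblings, since Dre may have its own toxicity. For each group, multiply the healthy fraction by the fraction of healthy carriers showing only the new colour. Use whichever dose gives the highest product.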